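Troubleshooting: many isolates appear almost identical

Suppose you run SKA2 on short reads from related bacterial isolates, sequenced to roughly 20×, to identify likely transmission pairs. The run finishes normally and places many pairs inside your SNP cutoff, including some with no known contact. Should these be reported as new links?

Rebuild before reporting them. At this depth, the default minimum k-mer count of 5 filters out genuine split k-mers as well as errors. It can erase about two thirds of true SNPs, shortening distances enough to create false links. Reducing the count to 3 restores recall to roughly 90%. These sizes apply to simulated 150 bp reads at k = 31, so take your final setting from your own counts.

Profile the shallowest isolates with `ska cov` at the k you build with. Choose a lower cutoff from the fit or from the trough between the error and coverage peaks. Build a small subset at both 5 and that cutoff, then compare distances, missing sites and `ska nk` totals.

Totals beyond genome size suggest contamination or admitted errors. Totals that stay below it call for deeper sequencing or a check by mapping. When totals close in on genome size and missing sites fall, rerun `ska build` on everything with that `--min-count`, and report as possible links only the pairs still within your SNP cutoff.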